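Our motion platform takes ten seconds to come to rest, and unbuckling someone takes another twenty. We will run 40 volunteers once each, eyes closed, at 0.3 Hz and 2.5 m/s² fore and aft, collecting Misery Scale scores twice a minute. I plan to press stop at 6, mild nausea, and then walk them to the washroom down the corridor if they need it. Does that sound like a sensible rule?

Some may vomit before you have unbuckled them. Mild nausea can turn into vomiting inside half a minute, however stable the earlier scores looked.

Press stop at the first 5 or above, or at 4 if prevention comes first, and have riders report changes unprompted. These cutoffs are unvalidated, so pilot them and keep watching afterwards.

If you need 6, budget for roughly 6–25% retching or vomiting, an uncertain range that means up to about ten of your 40. Say so during consent. Either way, give everyone a bag at the seat.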